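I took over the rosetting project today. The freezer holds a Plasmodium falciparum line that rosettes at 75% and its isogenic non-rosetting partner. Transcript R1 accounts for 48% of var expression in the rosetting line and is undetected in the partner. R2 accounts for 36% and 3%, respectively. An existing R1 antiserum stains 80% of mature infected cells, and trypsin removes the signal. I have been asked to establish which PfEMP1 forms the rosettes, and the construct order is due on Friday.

The usual move would be to pursue R1 alone, since it is exclusive and its staining matches the rosette frequency, but that assumes one PfEMP1 per cell. If these cells display two, selection would have enriched a passenger along with the adhesin, and R1 would look just as convincing. A little R2 in the partner does not rule R2 out. My plan follows.

1. I will keep both, because both are abundant and enriched.

2. I will annotate their heads for ranking only. DBLα1.5, 1.6 or 1.8 with CIDRβ, γ or δ favors rosetting, but some CIDRα1 variants rosette too.

3. Friday's order will include both NTS-DBLα domains, plus each adjacent CIDR separately as a comparator and second immunogen. Downstream domains can wait.

4. I will incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice, and read binding by flow cytometry beside known rosetting and non-rosetting NTS-DBLα controls.

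5. I will raise IgG to both and compare rosette disruption at 0.1–100 µg/ml for an hour at 37°C, including IgG to an irrelevant variant.

6. I will stain both lines with every antibody. Stained fractions p and q must overlap by at least p + q − 1. CIDR antibodies, cross-adsorption and two-color staining should distinguish co-display from cross-reactivity.

I will name the adhesin when staining, binding and disruption agree. Failed disruption alone would not settle anything, since antibodies sometimes miss the binding site, but failure in both functional assays would suggest a passenger. If neither candidate binds, I will check folding and try other domains. Rosettes surviving 5 µg/ml trypsin for five minutes would suggest another adhesin family.

Evidence for co-display is thin and may reflect culture adaptation, so I need step 6 before claiming it. Still, two more constructs cost far less than a second immunization campaign.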